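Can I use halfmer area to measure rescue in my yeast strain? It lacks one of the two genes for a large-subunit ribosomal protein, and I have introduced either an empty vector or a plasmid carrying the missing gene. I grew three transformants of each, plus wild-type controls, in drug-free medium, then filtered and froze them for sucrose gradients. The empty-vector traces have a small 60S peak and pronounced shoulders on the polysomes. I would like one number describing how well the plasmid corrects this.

A halfmer records an extra 40S subunit on an mRNA, whatever put it there, so its meaning depends on which sources are present.

That becomes a problem in human cells treated with anisomycin. The drug produces halfmers even after ZNF598 is deleted, so they make a poor measure of ZNF598-dependent splitting. Those experiments need the movement from polysomes into both 60S and 80S instead.

Your cultures were drug-free, and your strain is short of 60S subunits. Small subunits waiting for a partner are the expected consequence of the very defect you are trying to correct, so go ahead.

Integrate the shoulders using the same boundaries on every trace, and divide by total ribosomal absorbance to obtain H. Then calculate percentage rescue as 100 × (Hempty − Hplasmid)/(Hempty − Hwild-type). Do this for each transformant carrying the gene, and report the mean and spread. The free 60S peak should recover as the shoulders shrink, which gives you a useful check from the same traces.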